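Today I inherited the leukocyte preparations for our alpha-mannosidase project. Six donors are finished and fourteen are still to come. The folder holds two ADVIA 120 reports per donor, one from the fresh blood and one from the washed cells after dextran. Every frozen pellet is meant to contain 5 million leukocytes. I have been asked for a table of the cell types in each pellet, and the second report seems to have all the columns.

These reports arise from two measurements, one of peroxidase staining and one of nuclear features in the baso channel. By the second run, the neutrophils have been sedimented and washed, which releases myeloperoxidase. Some will have slipped into the monocyte gate, so copying that differential would inflate my monocytes at the expense of neutrophils.

I can still trust the baso total. I will verify that each aliquot volume was 5 million divided by that concentration.

For the remaining donors, I will keep running fresh blood first, then type the suspension by flow cytometry with lineage markers. A stained cytospin would do if rough monocyte figures sufficed. Each fraction times 5 million goes into my table, with its source.

For the six finished donors, I have the blood fractions. I will use them only if blood and flow agree adequately in the next donors, since recovery may differ between cell types.

I have no established error rate to correct with, but I can check the saved plots for neutrophils shifting left in peroxidase while their baso pattern holds.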